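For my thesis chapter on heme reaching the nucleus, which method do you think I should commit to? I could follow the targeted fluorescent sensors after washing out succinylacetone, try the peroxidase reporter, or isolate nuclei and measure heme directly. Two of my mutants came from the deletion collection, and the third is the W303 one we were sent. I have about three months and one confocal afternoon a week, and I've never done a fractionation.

Commit to the targeted sensors after succinylacetone washout. They report arrival kinetics in live cells, whereas the peroxidase reporter is better as an endpoint check, and fractionation could consume your three months fighting mitochondrial contamination.

Deplete with about 0.5 mM succinylacetone, wash, and follow nuclear, cytosolic and mitochondrial HS1 in parallel every 5 to 10 minutes for two hours. Include untreated, continuously inhibited and sensor-free cultures. Use a plate reader if you can, saving the confocal for confirming localization in each mutant.

Compare each mutant with its own parent, because the deletion collection carries defective HAP1 and W303 doesn't. Losing Hap1 raises steady-state free heme yet slows delivery of new heme to the cytosol and nucleus, so a background difference could pass for a trafficking defect. Pilot and calibrate both wild types in the first two weeks, and start remaking the W303 mutant in the collection background if you want to compare all three directly.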